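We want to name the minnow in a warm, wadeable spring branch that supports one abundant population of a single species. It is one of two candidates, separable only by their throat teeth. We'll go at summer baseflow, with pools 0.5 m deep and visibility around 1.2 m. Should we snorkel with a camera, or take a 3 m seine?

Active fish, a short net and usable visibility would often make me favour the mask. Capture probably loses animals that can swim clear, and when you're mapping where minnows live, those losses turn occupied reaches into apparent blanks.

Plenty of your fish may slip away too, but that can only mislead if the escapees would have given a different answer. Yours all belong to one species, so those you land speak for the rest, and no photograph would show the teeth anyway.

Take the seine. Haul through the pools until you have a few adults, euthanise and preserve them as your permit specifies, and examine the teeth under a dissecting microscope.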